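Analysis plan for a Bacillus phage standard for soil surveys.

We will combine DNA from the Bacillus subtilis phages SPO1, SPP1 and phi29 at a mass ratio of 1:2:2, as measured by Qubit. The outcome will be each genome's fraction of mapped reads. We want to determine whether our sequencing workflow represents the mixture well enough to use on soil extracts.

SPO1 carries hydroxymethyluracil in place of thymine, so its nominal 20% may be the wrong benchmark. T4, which has glucosylated hydroxymethylcytosine, receives some two to three and a half times its Qubit-based share in single-stranded ligation libraries and is nearly lost after multiple displacement amplification. Whether SPO1 behaves similarly is unproven, so we will start from the approach for T4 without borrowing its factor.

We will build libraries by single-stranded ligation from unamplified DNA. Before pooling, we will RNase-treat and clean SPO1 beside a lambda control and calculate each stock's NanoDrop-to-Qubit ratio. If SPO1's is clearly higher, k will be its ratio divided by lambda's. Otherwise, k will be 1.

The provisional SPO1 share will be k/(k + 4), with 2/(k + 4) for each other phage. Even for T4, such predictions can be twofold out, so we will report observed shares beside both nominal and adjusted values.

We will judge the workflow on whether SPP1 and phi29 stay near 1:1, and report SPO1 recovery separately.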